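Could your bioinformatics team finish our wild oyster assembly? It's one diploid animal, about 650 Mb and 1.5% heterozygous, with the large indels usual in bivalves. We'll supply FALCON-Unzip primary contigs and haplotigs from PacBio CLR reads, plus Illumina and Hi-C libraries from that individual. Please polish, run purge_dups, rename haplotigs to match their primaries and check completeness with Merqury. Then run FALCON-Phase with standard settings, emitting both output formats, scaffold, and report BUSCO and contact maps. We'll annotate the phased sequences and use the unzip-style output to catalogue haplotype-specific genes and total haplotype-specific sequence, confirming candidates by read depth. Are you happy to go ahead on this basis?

The unzip-style output records the primary contigs and those haplotigs that FALCON-Phase could place against them, with the paired blocks reassigned using Hi-C. You want to read it as an inventory of everything that differs between the oyster's two haplotypes. For that to hold, the sequence must be assembled, survive processing and then be recognised as present in only one copy.

The early steps look sound. Heterozygosity of 1.5% gives plenty of variants for phasing, polishing addresses CLR errors, and libraries from the same animal avoid confusion with differences between individuals. Purging moves redundant sequence out of the primaries, and Merqury can show whether primaries and haplotigs together still represent the reads.

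Survival through phasing is the step nobody has tested. FALCON-Phase builds its blocks from filtered alignments, and haplotigs with no acceptable placement, or nested within others, can be left out. Renaming them makes them eligible without ensuring that they align. Large indels make placement harder, so the losses risk being richest in exactly the sequence you want to count. Both output formats derive from those placements, so emitting both is no protection.

Your checks could all pass despite this. Merqury runs before the loss would occur, BUSCO looks at conserved genes that will mostly remain on the primaries, and contact maps assess what was retained. Read depth can reject a false candidate, such as a collapsed region lacking a haplotig, but a discarded gene never becomes a candidate. I can't predict how large the shortfall would be.

We can go ahead with one amendment, which is to reconcile the sequence entering and leaving FALCON-Phase, using haplotig identities and a repeat Merqury run on the combined output. If essentially no heterozygous k-mers disappear, use the output as planned. Otherwise, we'll recover the omitted sequence as a separate unphased set, remove redundancy, and include it in annotation and depth mapping. Its confirmed haplotype-specific portions would then count toward your gene catalogue and total, without being assigned to a phase.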